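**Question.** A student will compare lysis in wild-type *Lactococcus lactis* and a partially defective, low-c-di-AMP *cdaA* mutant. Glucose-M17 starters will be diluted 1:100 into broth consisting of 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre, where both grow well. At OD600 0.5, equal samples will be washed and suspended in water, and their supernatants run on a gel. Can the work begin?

**Model answer.** A protective environment appears upstream of a stress test, and organisms can retain tolerance acquired before a challenge. With this mutant, cells harvested from glucose-M17, heart infusion or salted broth can resist water and resemble the wild type, probably because the medium sets their turgor.

That masking depends on the final culture being protective. Here glucose-M17 supplies only the inoculum. Little carries over, and the cells then divide repeatedly in unsalted glucose-yeast extract broth, the medium that reveals the defect.

The student can begin as planned, and should expect stronger genomic DNA and rRNA bands from the mutant.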